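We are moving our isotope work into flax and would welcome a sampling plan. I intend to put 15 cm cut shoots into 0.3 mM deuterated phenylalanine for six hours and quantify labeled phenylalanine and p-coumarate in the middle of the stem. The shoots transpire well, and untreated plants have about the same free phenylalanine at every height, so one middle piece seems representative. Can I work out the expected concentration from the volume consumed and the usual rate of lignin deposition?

Measure how the label varies with height before committing to that middle piece. Everything reaching it must pass through lignifying stem, which can act as a strong phenylalanine sink. In cut Arabidopsis stems, free label beyond the lowest 2 cm is some 20–30 times lower than at the base, despite brisk uptake and even native pools. Neither of your observations therefore shows that labeling will be even. Basal capture is the likely explanation, but it is unproven, and flax may differ in both the steepness and the length of the decline.

Volume consumed × feed concentration tells you only how much label entered. Your usual deposition rate may understate its use, because supplying phenylalanine appears to stimulate lignification. Label may also end up in leaves or other products. Assigning the balance to the middle stem could put you out by orders of magnitude.

I would proceed in this order.

1. Recut some shoots under water, retain their leaves, and feed them in Murashige and Skoog medium at your intended dose and duration.
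2. Section each stem every 2 cm, rinse the pieces, and keep leaves as separate samples.
3. Quantify both forms of each compound, and plot concentration and labeled/(labeled + unlabeled) against height.
4. Run the basal extract first. Provisionally center the standards for higher pieces on one-twentieth of its labeled concentration, extending about twentyfold each way. Revise them with a real middle extract, and cover the native pools too.
5. If the decline is steep and you need well-labeled tissue, switch to the base and pool about ten pieces per replicate. If the middle itself interests you, keep the low standards and report its values for that position only.
6. Repeat the profile whenever you change dose or duration, and compare doses before treating your results as normal flax metabolism.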